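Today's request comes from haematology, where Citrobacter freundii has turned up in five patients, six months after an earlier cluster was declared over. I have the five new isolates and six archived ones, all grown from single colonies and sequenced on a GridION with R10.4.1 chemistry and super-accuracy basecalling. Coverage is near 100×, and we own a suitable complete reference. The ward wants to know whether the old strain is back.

What worries me is a SNP shared by all five newcomers. Should Clair3 miscall it heterozygous in each, `--haploid_precise` would drop it unannounced, making old and new look closer however carefully I recounted the surviving sites. Blanket acceptance of heterozygous calls would do more harm than good.

My plan is to map, let BCFtools and Clair3 each nominate filtered sites, and read all those positions in all eleven genomes. Repeats count too, provided placement is unique and depth normal. Mapping needs an Illumina check for Citrobacter, and any close verdict gets compared with polished assemblies.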